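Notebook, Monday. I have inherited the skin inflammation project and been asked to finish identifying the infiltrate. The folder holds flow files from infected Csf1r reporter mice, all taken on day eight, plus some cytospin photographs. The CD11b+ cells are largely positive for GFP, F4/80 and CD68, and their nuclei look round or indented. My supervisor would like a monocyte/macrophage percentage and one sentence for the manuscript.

Four features agree, but that only helps if no other cell has all four. In infected mouse skin, Ly6C+Ly6G+ cells can, and they probably do not come from monocytes. I am tempted to argue that Ly6G+ cells should have faded by day eight. That fails too, because this population can follow the monocytes and dominate after the first week. I could be misnaming the largest group in the sample.

So the essential thing is a new stain, and I will work in this order.

1. I will add Ly6C and Ly6G to the existing panel. It has to be clone 1A8, as RB6-8C5 sees both molecules.
2. I will harvest around days 3, 5, 8 and 11 to catch any switch in dominance.
3. I will keep live CD11b+ cells, remove doublets that could mimic mixed phenotypes, and exclude CD19+, CD90+ and NK1.1+ events.
4. I will split Ly6C+Ly6G− from Ly6C+Ly6G+ cells before looking at GFP, F4/80 or CD68, with fluorescence-minus-one controls setting the boundaries.
5. I will calculate 100% minus the Ly6G+ percentage. My supervisor gets that as an "at most" figure, since eosinophils and dendritic cells can sit in the remainder.
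6. I will request separate CX3CR1-GFP animals for doubtful populations. A negative population there is unlikely to be monocyte-derived. Surface CD115 will not settle it, as it may be undetectable in these digests.

The evidence for the full phenotype is narrow, resting on one viral model. If I find hardly any Ly6G+ cells, I can drop the worry. If I find many, I will name them by their markers, which do not prove they are ordinary neutrophils or suppressor cells.

Today's draft can say, "The infiltrate consisted mainly of mononuclear CD11b+ myeloid cells positive for Csf1r-GFP, F4/80 and CD68." I will write "predominantly monocytes/macrophages" only if most also prove Ly6G−.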